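Dear student,

Cells kept in complete darkness can switch on the reporter of a light-controlled RNA editor. Light only brings the editing enzyme to its target, and when abundant, the enzyme finds some targets unaided. I mention it because leaving out a trigger is never quite the same as leaving out the machinery.

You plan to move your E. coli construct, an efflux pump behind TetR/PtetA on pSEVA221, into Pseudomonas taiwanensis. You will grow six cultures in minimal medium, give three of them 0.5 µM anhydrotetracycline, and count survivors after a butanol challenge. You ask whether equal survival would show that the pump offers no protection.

Your controls, too, retain the machinery, and whatever it does unbidden will narrow the difference. No inducer is your darkness, and the pump is your editor. Both groups might be protected, and you would abandon a useful gene.

In P. putida, this very cassette can be almost fully on without inducer, though it is low-copy and well regulated in E. coli. Unlike the editor's leak, that has no known explanation. Other labs' Tet results are mixed and your species differs, so take it as a suspicion to check. Put GFP in the same cassette and backbone, and compare zero and full inducer by cytometry over two hours in both hosts, with empty-vector cells alongside. If uninduced cells are bright, equal survival cannot rule out protection, and you should judge the pump against empty vector.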